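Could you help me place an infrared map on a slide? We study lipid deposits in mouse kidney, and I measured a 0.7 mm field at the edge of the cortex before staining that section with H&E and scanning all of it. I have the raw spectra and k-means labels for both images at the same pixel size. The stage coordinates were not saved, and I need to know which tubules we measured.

A quick mutual information (MI) search may choose a wrong, glass-rich spot, because tissue clusters lying on glass count as agreement, even when glass has its own class.

Label background in both images, using raw integrated absorbance and near-white stain pixels. At each position, let b be the fraction that is background in both, and m the fraction in exactly one. With background included in MI, maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), using α = 0.25 and one logarithm base. Drop the last term when b = 0. This softly penalizes tissue–background pairings while leaving tissue pairings free.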